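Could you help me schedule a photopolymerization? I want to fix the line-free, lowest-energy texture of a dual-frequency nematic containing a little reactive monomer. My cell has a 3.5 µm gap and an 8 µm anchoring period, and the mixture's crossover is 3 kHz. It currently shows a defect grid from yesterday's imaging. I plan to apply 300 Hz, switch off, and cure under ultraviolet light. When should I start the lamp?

An energy barrier protects that grid, so it can partly reappear after a 300 Hz drive, and curing would make it permanent. First ramp from 9 kHz down to 1 kHz at around 8 Vrms, taking tens of seconds. Passing through crossover makes the director fluctuate strongly, which destabilizes the lines. Stay at 1 kHz until the cell is largely upright and clear, then remove the field. Start the lamp only once the relaxed texture remains grid-free. Your monomer could change this behavior, so rehearse several times under light that cannot cure it.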